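Five minutes in detergent strips lamin, the nuclear lining, from worm cells entering meiosis. Mutants missing a couple of lamin phosphorylation sites pass this test, yet largely fail to move lamin into the nuclear interior. Possibly the leftover phosphorylation is enough for one outcome only. My note from this reading is that two consequences of one activity can require different amounts of it.

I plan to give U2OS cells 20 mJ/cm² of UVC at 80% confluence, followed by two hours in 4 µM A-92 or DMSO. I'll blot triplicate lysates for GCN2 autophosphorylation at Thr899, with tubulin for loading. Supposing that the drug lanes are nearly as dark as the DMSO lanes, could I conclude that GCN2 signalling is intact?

I would be clearing a whole pathway on one consequence, perhaps the last to fail. Thr899 corresponds to the detergent test, my drug to the partial mutation, and phosphorylation of GCN2's substrate eIF2α to lamin's movement. A little surviving kinase activity might maintain the first while losing to phosphatases on eIF2α, though that is conjecture. I could end up recording an effective treatment as a failure.

So I couldn't draw that conclusion. A-92 can shut off eIF2α phosphorylation and leave Thr899 almost untouched, and since labs disagree, I need to see whether it does so here. I'll measure phospho-Ser51 relative to total eIF2α across vehicle and doubling doses from 1.25 to 20 µM. Each gets an unirradiated partner, because the top dose can provoke phosphorylation itself. My working dose will be the lowest that removes the UV response while its partner stays at baseline.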